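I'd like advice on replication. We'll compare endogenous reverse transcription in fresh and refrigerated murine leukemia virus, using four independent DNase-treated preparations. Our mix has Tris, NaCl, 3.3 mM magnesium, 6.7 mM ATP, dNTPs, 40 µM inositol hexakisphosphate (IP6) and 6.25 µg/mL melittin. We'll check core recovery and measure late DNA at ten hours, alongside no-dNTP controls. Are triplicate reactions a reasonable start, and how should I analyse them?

Leftover plasmid is the familiar concern, but your DNase step and no-dNTP controls cover it.

I did pause at the core check, because an intact structure can conceal an unmet requirement further along. With only IP6 and dNTPs to support them, these cores survive yet synthesize poorly for want of millimolar ribonucleotides, and you could spend your replicates comparing signals near background. Your mix has no such gap, since 6.7 mM ATP meets that need by itself, and you are reading the DNA directly.

Go ahead with triplicates. Split each preparation between the two conditions, which makes 24 reactions plus controls. Average each triplicate, calculate the log ratio of refrigerated to fresh yield for each preparation, and report the mean and confidence interval of those four values.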